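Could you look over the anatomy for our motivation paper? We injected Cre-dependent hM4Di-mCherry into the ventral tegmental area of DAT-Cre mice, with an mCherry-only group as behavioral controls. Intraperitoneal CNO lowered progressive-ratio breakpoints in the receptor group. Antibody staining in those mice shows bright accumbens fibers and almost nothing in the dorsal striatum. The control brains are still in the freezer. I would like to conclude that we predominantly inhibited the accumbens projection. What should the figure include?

Section the control brains first, because they hold your better projection map. The fusion shows where receptor accumulates, and it can miss axons even after antibody amplification. Systemic CNO acts at cell bodies, so those unseen axons could lose output too.

1. Check that the groups had comparable serotype, promoter, titer, volume, coordinates and expression time.
2. Compare the labeled midbrain populations, looking especially for spread into the substantia nigra.
3. Stain and image matched striatal sections identically.

If unfused mCherry extends dorsally, treat that territory as potentially affected. If the maps agree, preferential accumbens targeting is supported. The evidence for this mismatch is qualitative, so no correction factor can replace your own comparison.

Until then, drop "predominantly" and write, "Receptor staining was dense in the accumbens and sparse dorsally, but inhibition may have included dorsal striatal projections."

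To assign the breakpoint effect to accumbens-projecting neurons, repeat the test with retrograde Cre-dependent Flp in the accumbens and Flp-dependent hM4Di in the midbrain, remembering that their collaterals remain exposed. Calling the dorsal striatum spared requires measuring dopamine release there with and without CNO.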